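Gait analysis is intended to measure motor capacity. In mice with compressed spinal cords, however, a more capable group can take shorter, wider steps, probably to guard against pain. The general point is that groups can be misranked when they differ in a second influence on the measurement.

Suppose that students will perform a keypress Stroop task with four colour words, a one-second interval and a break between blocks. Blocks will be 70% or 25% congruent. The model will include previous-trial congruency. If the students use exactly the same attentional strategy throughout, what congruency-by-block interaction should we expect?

Here too, the compared conditions differ in a second influence.

| Mice | Stroop task |
|---|---|
| Stride pattern | Congruency effect |
| Motor capacity | Sustained control |
| Probable guarding | Reusing a word's last response |

Response matches favour congruent trials by 0.6 in probability in the 70% blocks, and by zero in the others. A 30 ms benefit would yield an 18 ms interaction, falsely suggesting a change of strategy.

Remember that a word can retrieve its latest response from several trials ago, so the interaction can survive previous-trial adjustment. Because laboratories obtain mixed results, check the prediction. Before any exclusions, find each word's last occurrence in its block and code response match as ±0.5. Refit without first appearances. If retrieval is sufficient, adding match should bring the interaction close to zero.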